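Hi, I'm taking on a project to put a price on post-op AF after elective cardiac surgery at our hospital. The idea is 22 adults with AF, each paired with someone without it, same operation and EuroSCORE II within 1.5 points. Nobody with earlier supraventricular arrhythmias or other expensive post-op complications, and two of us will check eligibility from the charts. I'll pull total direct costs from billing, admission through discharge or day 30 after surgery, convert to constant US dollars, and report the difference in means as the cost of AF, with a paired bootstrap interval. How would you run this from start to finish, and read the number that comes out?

Your cost window opens at admission, so it includes spending before AF could occur. Could the AF patients already be costlier by then? Elective patients usually arrive on the day of surgery or the day before, and you've matched on operation and risk. Any preoperative difference should be small beside extra ICU or ward days, so I'd keep total costs.

Get approval, define AF in advance, and have both reviewers judge eligibility independently, blind to cost. Take consecutive cases and choose each one's closest eligible match, ideally from the same period. Pull direct costs rather than charges, stop at discharge or day 30, whichever comes first, and adjust to one price year. Average the 22 within-pair differences and bootstrap whole pairs about 10,000 times. Show the individual differences and length of stay too.

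Read the result as the average extra inpatient cost associated with otherwise uncomplicated AF at your hospital. I'd expect it to be positive, mostly from longer stays, with a fairly wide interval.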